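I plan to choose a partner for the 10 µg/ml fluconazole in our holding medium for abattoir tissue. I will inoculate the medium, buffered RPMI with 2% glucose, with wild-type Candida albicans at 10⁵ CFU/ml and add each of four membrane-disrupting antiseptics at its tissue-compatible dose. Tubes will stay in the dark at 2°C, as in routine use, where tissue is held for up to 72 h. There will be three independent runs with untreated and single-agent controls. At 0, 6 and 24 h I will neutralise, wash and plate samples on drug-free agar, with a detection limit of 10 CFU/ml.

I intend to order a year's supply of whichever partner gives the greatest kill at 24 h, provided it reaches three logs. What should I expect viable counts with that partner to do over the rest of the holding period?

At 2°C, Candida albicans should be unable to multiply, and that governs what can happen after my last sample. RPMI with 2% glucose would feed survivors well in a warm tube, where a three-log kill could be erased once the antiseptic was spent. Here, even complete loss of the antiseptic should leave the count roughly where it was. Three logs from my inoculum means at most 100 CFU/ml, with no evident way for those cells to repopulate the tube.

Could the fluconazole protect them later? By depleting ergosterol it changes the membrane that the partner attacks, which might help or hinder killing. But that requires sterol synthesis and membrane turnover, both of which should be minimal in this cold. I expect the combination to behave much like the antiseptic alone, and the single-agent controls will show whether it does.

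The medium has other effects too. Its riboflavin can generate damaging oxidants under light, but my tubes stay dark, as they do in use. Its salts may weaken a cationic antiseptic, but that is already included in the 24 h result. Dead cells and tube walls can bind antiseptic, as can tissue in routine use, so killing may tail off, and the absolute kill with tissue may be smaller. None of this makes survivors divide.

An apparent kill could also reverse if it came from drug carried onto the plates, but I am neutralising, washing and using drug-free agar. Repair of injured cells or the breakup of clumps might lift counts slightly, though I would not expect much of either during an undisturbed cold hold. Near my detection limit, a few colonies more or less will look like a severalfold change anyway.

So I expect counts to stay level or fall further between 24 and 72 h, possibly below detection. I am confident that there will be no meaningful rebound, and much less sure of continued killing, so I cannot extrapolate to sterility. A slower partner might catch up by 72 h, but tissue can leave the medium earlier, which makes early kill the more useful criterion. I will run the comparison as planned and order the winner if it reaches three logs.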